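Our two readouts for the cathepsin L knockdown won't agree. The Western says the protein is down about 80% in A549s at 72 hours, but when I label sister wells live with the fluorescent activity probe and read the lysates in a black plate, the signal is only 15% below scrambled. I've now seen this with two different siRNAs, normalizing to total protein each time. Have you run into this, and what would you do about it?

This is a familiar mismatch with activity probes, and your knockdown is probably fine. Most of these probes also label cathepsins B, X and S, and a plate reader adds them all together. A549s have plenty of cathepsin B, so if L contributes a fifth of the signal, an 80% knockdown would lower the total by just 16%.

I'd run the labeled lysates on a gel, using leftovers if you have them. Boil 30 to 40 µg in reducing buffer, separate on a 15% gel, run off the dye front and scan the whole gel for fluorescence. Then blot the same gel for L to identify its bands, usually around 25 and 30 kDa. The upper form can overlap B, so the lower one is often easier to quantify. If those bands fall while their neighbors hold steady, you have your answer, and you can report their intensity normalized to total protein. You'll also see any compensatory rise in B.

The next possibility is background from free probe, especially if yours is unquenched. Unquenched Cy5 probes can also label serum albumin independently of their warhead, so any carried over from the medium adds to the total. The amount varies with probe and washing, so look for a band near 66 kDa that persists with inhibitor. Include wells pretreated for an hour with 50 µM E-64d, plus wells without probe. Whatever plate signal survives E-64d is background. Extra washes and subtraction help, and labeling without serum may too, but quantifying individual gel bands largely removes this problem.

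Less likely, active L really has fallen less than your Western suggests, because mature enzyme can outlast the proform. Check that your 80% refers to the mature bands rather than the precursor near 40 kDa. If mature L and its probe signal persist, extend the knockdown to 96 hours or transfect again.

If you need a plate assay, try Z-Phe-Arg-AMC on unlabeled lysates at pH 5.5 with DTT and 1 µM CA-074 to suppress B. Avoid CA-074Me for this purpose, since it can also inhibit L.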